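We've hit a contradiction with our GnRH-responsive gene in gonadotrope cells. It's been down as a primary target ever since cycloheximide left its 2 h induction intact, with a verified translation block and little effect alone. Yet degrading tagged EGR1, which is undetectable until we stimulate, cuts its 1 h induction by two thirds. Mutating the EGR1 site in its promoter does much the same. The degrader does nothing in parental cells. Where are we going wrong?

Probably in calling it primary from cycloheximide at 2 h alone. A secondary gene can be inhibited at 1 h yet catch up by 2 h, even with a verified block. The degrader and promoter mutation agree, so I'd trust that newly made EGR1 drives most of the 1 h response. There are three ways to reconcile the results.

- Most likely, cycloheximide gradually amplifies the remaining EGR1-independent third by stabilising the mRNA, activating stress kinases or preventing feedback shutoff of GnRH signalling. Drug alone could miss this, because there is little transcript or signalling to amplify.
- The time points may differ biologically, with EGR1 speeding up a response that other factors complete by 2 h. If so, degrader-treated cells will catch up without cycloheximide.
- Less likely, a little EGR1 escapes the block, because its mRNA is strongly superinduced. Blot for EGR1 itself, and increase the block if you find any.

Run GnRH with vehicle, cycloheximide, degrader and both, plus untreated and cycloheximide-only controls, measuring mRNA and intronic pre-mRNA at 30, 60 and 120 minutes. If cycloheximide cuts the 1 h induction roughly as the degrader does, the contradiction disappears, whatever happens by 2 h. Low pre-mRNA with preserved mRNA under cycloheximide suggests stabilisation, whereas prolonged pre-mRNA suggests lost feedback. If the degrader still cuts induction under cycloheximide, there is residual EGR1.

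Should that be ambiguous, measure decay with a 4-thiouridine pulse and chase, which avoids adding another inhibitor. Meanwhile, describe the gene as a probable secondary target, largely EGR1-dependent at 1 h but cycloheximide-resistant at 2 h.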